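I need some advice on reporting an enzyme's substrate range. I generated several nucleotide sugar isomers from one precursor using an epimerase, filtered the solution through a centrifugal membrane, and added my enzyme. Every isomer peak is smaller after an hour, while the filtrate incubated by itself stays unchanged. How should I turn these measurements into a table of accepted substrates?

Hold the table until you have identified the products. Epimerase may have passed the membrane, letting an enzyme that consumes one isomer pull down all the others. Your unchanged control cannot exclude this, because it was already at equilibrium. Add fresh precursor to the filtrate and monitor epimerisation for the whole hour. If it occurs, remove the activity another way and retest. Then repeat the assay, sampling early, and enter an isomer only when it yields its matching product without interconversion. Several losses feeding one product suggest a single substrate.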